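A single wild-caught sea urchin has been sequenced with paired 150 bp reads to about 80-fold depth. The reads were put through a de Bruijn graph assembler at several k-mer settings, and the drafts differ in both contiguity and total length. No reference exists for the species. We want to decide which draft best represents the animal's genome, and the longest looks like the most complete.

Start from the two chromosome copies. At around 1% heterozygosity or more, their differences fork the graph constantly. If one setting leaves those forks unresolved, alleles can emerge as separate short contigs. The draft may then be half again too long while lacking real sequence, so length cannot measure completeness.

Suppose a locus appears c times. Its reads divide among the copies, giving depth near D/c, where D is total sequenced bases divided by haploid genome size. Each read also favors its own allele, so SNPs vanish. Conversely, merging paralogs pools their reads and turns their differences into false SNPs.

The test follows directly:

1. Estimate haploid size and heterozygosity from the raw k-mer spectrum.
2. Map the reads to each draft, remove duplicates, and call variants.
3. Compute depth and apparent heterozygosity, which is SNP count divided by sequence length.

Excess length with both values low indicates expansion. A shortened region with both high suggests collapse. Choose a contiguous draft matching the k-mer estimates. The size of the effect rests on limited evidence, so measure it across neighboring settings yourself.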